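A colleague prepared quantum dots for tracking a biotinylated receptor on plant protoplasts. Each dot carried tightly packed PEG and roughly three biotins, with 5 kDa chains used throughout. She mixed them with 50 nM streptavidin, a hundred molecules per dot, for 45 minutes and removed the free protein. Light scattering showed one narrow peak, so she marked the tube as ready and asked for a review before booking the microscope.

A narrow peak cannot establish loading, and most of these dots may lack streptavidin. Biotin on a tether no longer than its neighbours is largely hidden, so the association constant can drop from 10⁷ to around 10²–10³ M⁻¹s⁻¹. Nanomolar protein then binds too slowly, whatever the excess. She should remake the dots with 3 kDa PEG around the 5 kDa tethers. She should then measure their initial capture rate on a biotin surface against equally concentrated dots with protruding biotins, loaded to saturation. This also tests whether behaviour known from gold holds for these smaller particles.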